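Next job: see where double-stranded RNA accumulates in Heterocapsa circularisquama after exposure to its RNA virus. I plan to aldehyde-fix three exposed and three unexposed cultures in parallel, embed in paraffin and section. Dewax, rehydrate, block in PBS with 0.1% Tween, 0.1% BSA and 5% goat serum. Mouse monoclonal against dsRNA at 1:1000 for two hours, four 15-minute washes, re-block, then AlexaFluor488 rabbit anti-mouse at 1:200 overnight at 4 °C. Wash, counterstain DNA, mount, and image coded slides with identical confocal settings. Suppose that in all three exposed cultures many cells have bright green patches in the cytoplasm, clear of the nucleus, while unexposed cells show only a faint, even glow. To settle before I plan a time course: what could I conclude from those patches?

Let's put the two sets of slides side by side and ask what else could make green patches. The secondary antibody could stick to fixed algal material, especially during an overnight incubation. But the unexposed cells have the same walls, plastids and starch, and they receive the same antibody for the same time. Their faint, even glow shows us how much general sticking there is. To explain the patches, exposure would have to create a new cytoplasmic structure that binds the secondary strongly despite serum, BSA and detergent. That is possible, but much less likely than the primary finding its target. Using goat serum with a rabbit secondary is no real concern, since it still blocks and the secondary is directed against mouse immunoglobulin.

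We can size up autofluorescence in the same way. Dinoflagellates and aldehyde fixation both contribute green background, but the controls share it. Infection would have to produce bright, discrete deposits that survive paraffin processing. Meanwhile, we have a direct explanation, because this positive-strand RNA virus replicates in the cytoplasm and makes double-stranded intermediates there. Patches clear of the nucleus in all three exposed cultures are just what we would expect.

So we can conclude that virus exposure leads to dsRNA accumulating in discrete cytoplasmic regions in many cells, most likely at sites of viral replication. The antibody recognizes duplex structure rather than sequence, so viral origin is a strong inference, and we have not identified a particular organelle or shown that unstained cells are uninfected. That is a sound basis for the time course. We can go ahead with time-matched unexposed cultures, and include an exposed section without primary antibody in the first run to check both remaining background explanations at once.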